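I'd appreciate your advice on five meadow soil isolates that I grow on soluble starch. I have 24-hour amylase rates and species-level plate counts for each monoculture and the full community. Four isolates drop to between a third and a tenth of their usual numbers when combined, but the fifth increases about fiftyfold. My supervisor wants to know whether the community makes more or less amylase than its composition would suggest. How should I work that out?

Start by adding the five monoculture rates as a benchmark. Avoid scaling them by abundance, because amylase can plateau with density. Your four declining isolates might lose little output, and the fifth might gain far less than fiftyfold.

Check that pooled supernatants give additive rates after dilution correction, as everything below depends on it. Then grow each of the five alone to densities covering both of its counts, keeping your starch concentration and harvest time. Feed the fifth graded doses of partners' spent medium, starting around 1:40 to 1:10, ultrafiltered and confirmed inactive. Different donors must yield the same curve.

Fit rate = un/(K + n), where n is density, u the ceiling and K the half-saturation density. Saturation has been examined in few species, so compare a proportional line.

Total the curves at community counts for P and at monoculture counts for S, which should match your benchmark. Give your supervisor both P − S, the effect of changed populations, and observed minus P, the apparent secretion change. Include fitting and counting uncertainty, since faulty calibration can resemble regulation.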